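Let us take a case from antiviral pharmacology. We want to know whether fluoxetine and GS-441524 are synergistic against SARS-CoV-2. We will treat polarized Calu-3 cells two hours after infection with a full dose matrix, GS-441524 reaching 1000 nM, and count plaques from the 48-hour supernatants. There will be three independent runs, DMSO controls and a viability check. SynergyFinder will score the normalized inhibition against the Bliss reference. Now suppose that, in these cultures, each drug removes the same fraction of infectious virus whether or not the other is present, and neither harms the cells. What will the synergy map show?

Consider what an infected cell experiences. The virus has a two-hour start, so initial entry is largely complete when the drugs arrive. Fluoxetine accumulates in acidic compartments, while GS-441524 must be phosphorylated before it can inhibit the polymerase. Both then act through further rounds of replication and spread. These different timings could create an interaction, but your supposition already describes their net result: each removes the same fraction regardless of the other, in healthy cells. The surviving fractions therefore multiply. If one drug leaves 50% and the other 20%, together they leave 10%, which is exactly the 90% inhibition that Bliss predicts.

One concern is that the verdict could depend on the reference model. Highest single agent would score that example as ten points of synergy, and Loewe could depart from zero depending on the dose-response shapes. Those models ask different questions, however. You have chosen Bliss, whose definition of independence matches your supposition, so their disagreement cannot alter this map.

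The harvested virions also travel into the plaque assay with residual drug, which might suppress plaques on the indicator cells. That would require active concentrations to persist through serial dilution and removal of the inoculum. At the dilutions normally needed for countable plaques, even 1000 nM GS-441524 falls to roughly 10 nM or less, and fluoxetine is diluted equally, so carryover is unlikely to matter.

The map should be essentially flat, with Bliss scores near zero across the matrix and a mean near zero. Plaque-counting noise may produce small positive or negative patches, especially at weakly inhibitory doses, but no reproducible peak. Combinations will suppress virus more than either drug alone wherever both are active, and the correct reading is independent action without Bliss synergy.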